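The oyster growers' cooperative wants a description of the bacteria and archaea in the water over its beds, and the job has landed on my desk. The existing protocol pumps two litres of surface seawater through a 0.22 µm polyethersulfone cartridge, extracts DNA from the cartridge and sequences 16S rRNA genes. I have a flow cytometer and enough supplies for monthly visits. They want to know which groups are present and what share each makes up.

I need to think about the water leaving the cartridge. It will probably hold about a tenth of the prokaryotes, roughly 9-15% with this membrane. A random tenth would leave the proportions unchanged, but the cells that escape are especially small and are enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea. Sequencing only the cartridge would understate those groups.

First, I will catch the outflow in a clean bottle, using the full two litres so that it reflects our real procedure. I will take counting samples from both the whole water and the mixed filtrate.

Second, I will stain and count both, checking that the threshold includes dim cells. Those passing average only about 0.02 µm³ and mostly contain little nucleic acid. I must not subtract the filtrate as a blank, because that would erase real organisms.

Third, I will calculate passage as f = filtrate count / whole-water count. For planning I will use 0.12, but that figure rests on little coastal sampling. I will measure it on every visit, since total abundance and water conditions are poor guides, and again if we change membrane material.

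Fourth, I will promptly collect the filtrate's cells on a 0.1 µm filter, before they have time to grow. I will extract and sequence both filters separately, alongside an extraction blank.

Fifth, I will compare the profiles. For a rough combined share of each group, I can use (1 − f) × its cartridge share + f × its fine-filter share. This is approximate because read shares are not exact cell shares, and some bacteria pass even 0.1 µm.

I expect most abundant taxa to appear on both filters. The cooperative's list of groups should therefore change little, while the percentages may shift. My report will give both profiles and the measured fraction that the cartridge missed.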